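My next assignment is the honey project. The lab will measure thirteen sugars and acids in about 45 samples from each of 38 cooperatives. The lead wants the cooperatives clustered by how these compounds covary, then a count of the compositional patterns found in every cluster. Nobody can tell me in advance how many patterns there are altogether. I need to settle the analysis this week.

My instinct is to match up per-cluster PCAs, but a failed match would tell me little. Given partial sharing and moderate noise, about half of the truly shared patterns fall short of .95 even under maximal congruence rotation.

So I'll standardize within cooperatives and use common and cluster-specific simultaneous component analysis, tying some loadings across everyone and freeing s components by cluster. Each fit gets 25 random starting partitions plus the all-specific one, and I keep the best.

The missing total worries me most. A scree test on unshared models must supply it along with the cluster count, and it often undercounts weak components. On simulated data, that cuts the chance of a correct shared count from nearly ninety percent to around fifty.

With both counts fixed, I'll compute explained variance R(s) from one to all and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. I'll also view the curve with R(0), since the ratio skips the ends. Under four components, fit and meaning decide. Errors lean toward oversharing.

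I'll run the runner-up total too, and report the plateau from the more interpretable solution as provisional.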